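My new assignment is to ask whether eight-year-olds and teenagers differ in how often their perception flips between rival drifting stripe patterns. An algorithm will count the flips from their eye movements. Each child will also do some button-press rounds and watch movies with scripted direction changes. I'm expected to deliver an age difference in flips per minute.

Simply subtracting the group means could misstate that difference. At least one eye-movement detector overcounts slow switchers and undercounts fast ones, however reassuring its correlation looks. That's known from young adults watching dots, so children need checking.

I'll plot algorithm rates against button rates and scripted rates, slow through fast, for both ages, adding the identity line. Only a flattened line common to both ages, against each reference, justifies writing "probably underestimated". If errors differ or remain unknown, the bias could run either way, and I'll get independent confirmation before claiming a difference.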